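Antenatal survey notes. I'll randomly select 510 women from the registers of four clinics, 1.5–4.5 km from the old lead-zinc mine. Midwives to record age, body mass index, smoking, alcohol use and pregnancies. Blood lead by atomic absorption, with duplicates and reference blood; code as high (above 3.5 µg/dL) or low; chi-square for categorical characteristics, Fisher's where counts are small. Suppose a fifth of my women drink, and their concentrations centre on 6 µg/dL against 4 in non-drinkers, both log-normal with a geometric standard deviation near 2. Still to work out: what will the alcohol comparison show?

Let's put both groups on a log scale, where the standard deviation is ln 2, about 0.69, taking 6 and 4 as geometric means. The cutoff of 3.5 lies 0.78 standard deviations below the drinkers' centre and 0.19 below the non-drinkers'. That makes about 78 percent of drinkers high, or 80 of 102, against 58 percent of non-drinkers, or 235 of 408.

Could splitting at one value distort the direction? It could if the groups had sufficiently different spreads, and a cutoff far into a tail could hide the difference. Here the spreads match, so drinkers exceed any threshold more often, and ours leaves plenty of women on both sides. We lose some information, but the gap is still nearly four standard errors.

Would a shared assay bias cancel? It wouldn't exactly, because the groups have different numbers near the cutoff. Yet if everything reads 10 percent low, we get roughly 73 and 52 percent, almost the same gap. Reference blood should reveal anything much larger.

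We should also ask what else differs about drinkers. They may smoke more or live nearer the mine. That wouldn't change the table under our supposition, though it could change its explanation. To account for the whole 1.5-fold difference, a factor that doubled blood lead would need to be almost 60 percentage points commoner among drinkers, so partial confounding is more plausible than complete confounding.

We should therefore see significantly more high results among drinkers, about 78 versus 58 percent, with a prevalence ratio near 1.36 and an odds ratio near 2.6. Chi-square should be around 15, with p of order 0.0001, varying with the sample. The smallest expected cell is about 39, so Fisher's test is unnecessary. We would report an association, and adjust for smoking and location before attributing it to alcohol.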